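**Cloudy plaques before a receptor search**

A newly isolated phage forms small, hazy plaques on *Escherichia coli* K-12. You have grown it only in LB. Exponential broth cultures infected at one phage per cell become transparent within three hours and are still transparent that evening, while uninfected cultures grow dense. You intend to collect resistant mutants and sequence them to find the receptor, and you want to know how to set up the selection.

Go ahead in LB. Hazy plaques can warn of a medium in which sensitive cells expose so little receptor that they survive and outnumber true mutants. In that case, you would first need a medium that permits clearing. Your exponential broth cultures already clear, so LB provides the killing that selection requires.

Grow the parent to OD600 0.5, dilute it, and fill 90 wells with 10⁴–10⁵ cells and 10⁸ PFU each, in 200 µL. Seal and shake at 37°C overnight. Adjust the inoculum until 20–80 wells stay clear. Streak survivors from independent cultures three times, confirm resistance, and sequence them beside the parent.

Stay with LB throughout, including the adsorption test. Measure free phage after ten minutes at a multiplicity of 0.01. Receptor mutants should leave nearly all of it unbound, and complementation should restore binding and plaquing.

Findings on medium effects are limited and vary among laboratories, so check your own system by confirming that the first survivors really are resistant.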